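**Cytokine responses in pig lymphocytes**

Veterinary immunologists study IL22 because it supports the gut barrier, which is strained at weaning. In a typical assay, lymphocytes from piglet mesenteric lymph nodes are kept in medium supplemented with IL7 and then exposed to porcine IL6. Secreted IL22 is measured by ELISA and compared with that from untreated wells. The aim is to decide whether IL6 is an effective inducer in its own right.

Wash the cells and test a submaximal IL6 dose in four conditions: neither cytokine, IL6, IL7 and both. IL7 may amplify IL6 despite inducing little itself, and baseline subtraction leaves that amplification in place. The evidence comes from one mouse line, so pig cells need their own test.

IL6 minus neither gives the independent effect. Subtract this from the difference between both and IL7 to obtain the interaction. Repeat the arithmetic per viable cell, and verify that deprived cultures respond to a known inducer, since poor survival can resemble synergy.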